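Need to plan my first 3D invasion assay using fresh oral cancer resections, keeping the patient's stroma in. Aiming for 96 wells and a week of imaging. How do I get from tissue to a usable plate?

I'd embed small tissue fragments directly in collagen I, one per well, which keeps the patient's stroma in place. Try a partial plate for the full week on the first specimen to learn your yield and whether the gels hold.

1. Ask pathology for about 0.5 cm³ of viable tumour near the invasive edge, avoiding ulcerated and cauterised areas. Transport it in cold medium and aim to plate within a few hours.
2. Wash three times with penicillin/streptomycin, gentamicin (50 µg/mL) and amphotericin B (2.5 µg/mL), since oral tissue is heavily colonised. Fix a piece for H&E.
3. Trim off fat and muscle, then mince with scalpels. Collect fragments that pass a 500 µm strainer but stay on a 200 µm one. Use BSA-coated wide-bore tips to prevent sticking.
4. Prepare about 10 mL of 2 mg/mL rat tail collagen on ice with 10x medium, neutralised to pH 7.2 to 7.4.
5. Set 30 µL per well in a flat imaging plate at 37°C for 30 minutes. This base stops cells reaching the plastic and spreading in 2D.
6. Add one central fragment in 50 µL collagen and set for 45 minutes.
7. Add 100 µL Advanced DMEM/F12 with glutamine, B27, 2% FBS, 10 ng/mL EGF and Primocin. Change half every two days.
8. Take brightfield z-stacks at 4x on day 0 and daily. Measure invasion distance and area against each fragment's starting outline.
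9. Fix on day 7 and stain for pan-cytokeratin and vimentin, because the first cells out are often fibroblasts.

Watch for gel retraction, especially from day five, as fibroblasts can contract collagen, distorting areas or destroying the gel. If so, try 4 mg/mL Matrigel alone, driving invasion with complete Endothelial Cell Growth Medium 2 mixed 1:1 with medium conditioned by cancer-associated fibroblasts (grow these from spare tissue). This suits cultured cells, so check that fragments invade in it.

Fragments vary and some contain no tumour, so allow eight to ten per condition, randomised across the plate. Filling the outer wells with PBS limits evaporation but leaves 60, so use two plates if you need all 96.

If tissue is scarce or uniformity matters more than architecture, digest with collagenase and aggregate about 3,000 unsorted cells per low-attachment well for two to three days before embedding.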